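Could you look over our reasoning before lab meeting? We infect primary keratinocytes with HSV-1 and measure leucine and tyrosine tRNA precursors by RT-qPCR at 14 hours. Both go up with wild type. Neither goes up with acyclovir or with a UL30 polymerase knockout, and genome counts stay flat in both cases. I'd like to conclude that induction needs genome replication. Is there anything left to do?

Yes, add an established ICP4-deficient strain. Both your blocks also slash viral RNA, which alone might prevent induction, whereas this strain transcribes abundantly without replicating. Compare viral reads per spike-in read across all arms, spiking equal amounts of total RNA before ribosomal depletion and confirming steady rRNA. If its genome counts stay flat and precursors rise, confirmed by northern blot, replication is dispensable, though the trigger remains unproven. A negative result supports dependence only if a nonreplicating arm makes as much viral RNA as an inducing one.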